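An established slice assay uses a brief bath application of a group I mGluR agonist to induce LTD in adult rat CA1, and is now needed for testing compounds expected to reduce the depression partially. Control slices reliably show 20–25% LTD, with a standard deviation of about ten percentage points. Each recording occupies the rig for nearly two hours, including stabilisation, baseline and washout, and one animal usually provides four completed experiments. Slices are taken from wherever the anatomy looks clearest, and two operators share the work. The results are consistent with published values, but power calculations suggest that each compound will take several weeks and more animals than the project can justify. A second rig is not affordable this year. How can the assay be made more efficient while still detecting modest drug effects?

The biggest gain would come from recording two slices at once on the existing rig. A second stimulating electrode, isolator and recording channel, with holders, cost far less than another rig and could nearly double the yield per animal. Slices sharing a bath receive the same treatment, so alternate vehicle and compound runs, or use separately perfused chambers.

The other priority is a larger effect relative to the scatter. At 80% power and two-sided 5% significance, halving 22% LTD with an SD of ten takes about 14 independent slices per group. Halving 30% LTD with an SD of eight takes about six.

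- Standardise slice position, because mGluR-LTD varies along the dorsoventral axis. Pilot ventral slices, which tend to give more.
- If you use the customary 100 µM RS-DHPG, it gives only about half-maximal LTD in adult CA1. Pilot 200 to 300 µM or a longer application, checking that LTD grows more than its scatter. Stay below saturation so that partial inhibition remains visible, especially with competitive antagonists.
- Check existing controls for animal and operator effects. Have each operator run both treatments blind within each animal, and include animal in the analysis.
- Test two or three compounds against shared, interleaved controls, initially at one well-justified concentration.
- Preincubate slices off the rig when compounds need long exposure.

If extra hardware is out of reach, start with slice position, agonist concentration and shared controls. Shorten washout only if existing recordings show that an earlier window predicts the final LTD, and confirm hits at full length.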